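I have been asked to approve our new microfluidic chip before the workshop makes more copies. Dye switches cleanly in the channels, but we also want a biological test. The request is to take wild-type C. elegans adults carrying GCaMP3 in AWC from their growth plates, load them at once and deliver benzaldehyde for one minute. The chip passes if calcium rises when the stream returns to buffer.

A rushed test could make me reject a working chip. Worms fresh from food may give a flat average even with perfect delivery, because feeding can shut this response off.

I therefore need food-deprived test animals. On our established rig, I'll try separate batches after 0, 15, 30, 60 and 120 minutes without bacteria, counting loading time. Since the feeding effect varies between labs, this also checks whether it holds here. I'll then judge the new chip using the shortest wait that dependably produces a rise.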